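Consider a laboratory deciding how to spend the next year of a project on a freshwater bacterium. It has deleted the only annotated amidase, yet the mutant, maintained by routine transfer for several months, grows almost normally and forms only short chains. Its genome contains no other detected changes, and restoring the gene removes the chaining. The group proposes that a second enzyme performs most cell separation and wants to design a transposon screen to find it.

The case for the screen depends on the deletion having been mild from the outset, which nobody has measured. An amidase mutant may lose much of its defect over about five passages without a detectable suppressor. Sequencing and complementation therefore cannot establish that the enzyme was ever redundant.

Before building a library, the group should recreate several independent deletions and freeze them on isolation, retaining small or sticky colonies. Growth, texture and chain lengths are recorded immediately from plates. Mutants and parent then undergo as many transfers as the old strain, and at least five, with intermediates frozen. Finally, early and late stocks are sequenced and compared side by side after minimal regrowth. Gentle light microscopy should include clumps and the longest chains, whose loss is the clearest sign of change.

A severe defect that fades means the amidase is important, and the project becomes a question of how cells compensate. A consistently mild defect makes the screen more reasonable, although adaptation within the first colony remains possible and can be probed by inducible depletion. Because the precedent is qualitative and from one species, neither outcome should be assumed.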